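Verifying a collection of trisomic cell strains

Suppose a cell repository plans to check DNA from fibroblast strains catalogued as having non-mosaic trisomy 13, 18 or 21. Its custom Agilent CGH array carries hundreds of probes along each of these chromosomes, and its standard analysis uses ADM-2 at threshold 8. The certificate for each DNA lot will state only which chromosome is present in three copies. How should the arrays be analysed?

The choice of threshold depends on the smallest change that must be found. ADM-2 scores an interval roughly by multiplying its absolute mean log2 ratio by the square root of its probe count and dividing by noise. Real variants covering two to five probes often score between 6 and 8, so a search for exon-sized changes should use the lower value.

These certificates concern whole chromosomes. A full trisomy has an ideal log2 ratio of about +0.58, sustained here over hundreds of probes, and scores far above either threshold. The standard analysis is appropriate, and it runs as follows.

1. Check hybridization quality. Aim for a derivative log ratio spread of 0.2 or less, and repeat with fresh or repurified DNA at 0.3 or more. These are serviceable limits, although they have not been shown to be the best.

2. Run ADM-2 at threshold 8.

3. Screen out long, shallow artifacts, which can reach a high score through length alone. Retain intervals of at least two probes whose absolute mean log2 ratio exceeds 0.3. For a gain, also require at least one third of the probes to lie above +0.5.

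4. View each profile, including any rejected chromosome-length call, and check that the gain extends across the covered length of the chromosome.

5. Compare the result with independent evidence, such as the strain's karyotype, and resolve any disagreement before releasing the lot.

This procedure does not establish that a strain is free of small deletions or duplications, and the certificate makes no such claim. Calling at 6 would create more intervals to review without changing which chromosome is named. The repository should keep threshold 8.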